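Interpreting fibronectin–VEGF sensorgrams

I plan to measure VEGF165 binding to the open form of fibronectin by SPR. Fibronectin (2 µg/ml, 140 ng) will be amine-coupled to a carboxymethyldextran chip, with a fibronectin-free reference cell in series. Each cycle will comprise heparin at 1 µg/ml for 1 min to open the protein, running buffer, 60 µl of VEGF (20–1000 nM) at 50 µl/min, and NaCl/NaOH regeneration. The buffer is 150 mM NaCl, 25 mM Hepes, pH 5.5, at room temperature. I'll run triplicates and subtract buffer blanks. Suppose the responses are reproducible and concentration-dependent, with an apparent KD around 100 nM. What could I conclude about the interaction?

VEGF165 binds heparin, and your reference cell would not subtract heparin retained by fibronectin, so it is worth estimating how much might remain. If roughly 1 ng of your fibronectin couples, that gives about 1,000 RU, or 2 fmol. One or two VEGF dimers per molecule would then give about 90 to 180 RU.

Heparin at 1 µg/ml is roughly 70 nM, against an affinity for fibronectin of roughly 0.1 to 1 µM. A one-minute pulse should therefore occupy only a minority of sites, and such binding typically decays over seconds to minutes under flow. Acidity may slow that loss, but the negatively charged dextran discourages heparin retention. If a few percent of sites stay occupied, they would capture roughly 5 to 15 RU of VEGF. To rival direct binding, much of the fibronectin would have to keep a chain through the wash, which is less likely after this light dose. Allow several minutes of washing, and check that extending it does not progressively remove the VEGF response.

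Timing is the other consideration, since each injection lasts only 72 seconds. With an illustrative association rate of 100,000 per molar per second and a KD of 100 nM, binding reaches about 60% of equilibrium at 20 nM and is essentially complete at 1 µM. Fit the kinetics unless you see plateaus. Supply is ample, as even the lowest injection delivers 1.2 pmol to femtomoles of sites.

You could reasonably conclude that VEGF165 binds heparin-pretreated, immobilised fibronectin at pH 5.5 with an apparent KD near 100 nM, most likely directly, provided the response is of the expected size and survives the longer wash. Keep the word apparent, because VEGF is dimeric and amine coupling produces mixed sites. Claiming that binding requires opening would also need a fresh surface tested without heparin.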